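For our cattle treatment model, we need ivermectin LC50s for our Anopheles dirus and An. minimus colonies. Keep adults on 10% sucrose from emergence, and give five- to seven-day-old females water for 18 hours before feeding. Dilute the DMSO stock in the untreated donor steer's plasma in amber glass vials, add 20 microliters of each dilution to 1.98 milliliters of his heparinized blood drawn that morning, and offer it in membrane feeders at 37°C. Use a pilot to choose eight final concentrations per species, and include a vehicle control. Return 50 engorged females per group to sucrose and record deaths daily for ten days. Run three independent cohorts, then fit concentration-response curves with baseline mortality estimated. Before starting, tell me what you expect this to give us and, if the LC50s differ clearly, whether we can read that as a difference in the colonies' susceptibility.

I expect mortality to rise with concentration in both colonies, giving ten-day LC50s with usable intervals. The pilot should put the eight concentrations across the informative range, and 150 females per concentration is ample, although variation among cohorts will probably set the precision.

The amount swallowed is my first question. An. dirus is the larger mosquito and probably takes more blood, hence more drug, but it also has more tissue to distribute it through. The species may concentrate their meals differently as well. That would matter if I were claiming a difference in target sensitivity or tolerance per absorbed nanogram. My model, however, asks what happens when a mosquito feeds to repletion on blood at a given concentration, so meal size belongs inside the answer. Keeping only engorged females largely removes partial feeding as an explanation.

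Could the smaller An. minimus run short of reserves during eighteen hours on water? Possibly, but they have had days of sucrose and get it back after feeding, and serious stress should show in the vehicle controls and fitted baseline. A much shorter observation period might confuse slower death with tolerance, whereas ten days should capture most deaths from one meal.

At the lowest concentrations there is little drug to spare, so loss to surfaces could inflate an LC50. Plasma proteins should keep it in solution, though, and amber glass limits adsorption and light damage. Each addition is only one percent of the meal, with DMSO lower still, and using one steer keeps binding comparable between species.

I will run the protocol as written. If the LC50s separate clearly and consistently across cohorts, I can be fairly confident that these colonies differ in susceptibility to ivermectin in cattle blood. That will not identify the mechanism or establish the same gap in wild populations, but it is the comparison my model needs.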